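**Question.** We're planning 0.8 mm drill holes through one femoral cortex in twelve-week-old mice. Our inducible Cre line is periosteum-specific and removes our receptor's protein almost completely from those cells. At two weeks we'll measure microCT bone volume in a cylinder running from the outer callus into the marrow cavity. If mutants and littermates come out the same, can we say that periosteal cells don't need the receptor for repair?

**Best answer.** Most people would ask about incomplete deletion, but near-total loss of the protein answers that. I would look at how many different populations feed your one number. When only one is altered, the others dilute its change, and they can erase it if they shift the other way. Lung immunologists see this when they deplete dendritic cells during inflammation: one subset shrinks, another grows, and the combined count suggests that nothing happened.

Your cylinder contains periosteal callus, old cortex and bone formed from the marrow side. The last two could obscure a poor callus, so equal totals wouldn't justify your conclusion.

The skull gives a firm precedent. About 60% of new bone in a mouse parietal defect arises on the dural side, mostly beyond the reach of SMA-CreERT2. MicroCT can miss a knockout effect that shows up when outer, edge and dural bone are traced apart.

I can only suspect the same in your femurs. To find out, map recombination in drilled reporter mice on your deletion schedule. Trace new bone separately outside the cortex, within the gap and in the marrow, and commit in advance to testing genotypes where the label lies.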